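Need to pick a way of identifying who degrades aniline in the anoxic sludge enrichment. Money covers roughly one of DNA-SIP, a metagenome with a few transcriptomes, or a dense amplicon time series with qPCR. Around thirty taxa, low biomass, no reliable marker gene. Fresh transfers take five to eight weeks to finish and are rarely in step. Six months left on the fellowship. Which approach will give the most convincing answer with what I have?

I'd choose the dense amplicon series with qPCR. It needs little biomass and no functional marker, and your unsynchronised bottles become an advantage, because a taxon that increases exactly when aniline disappears in each bottle is hard to explain by coincidence.

Start six to eight aniline bottles and three without aniline now, using a 10% inoculum. Measure aniline and freeze pellets from 2 to 5 mL twice weekly, using bottles large enough to tolerate that. Test your DNA yield in the first week. Afterwards, sequence about eight points per bottle spanning lag, degradation and completion, with extraction blanks. Use total 16S qPCR to estimate absolute abundances, then specific assays for the best two or three candidates.

Plot growth against aniline consumed, and refeed half the bottles to see whether the same taxon responds again. Allow three months for cultures, leaving three for sequencing and writing. The evidence will be correlative, and a close cross-feeder may be hard to exclude.

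DNA-SIP gives more direct evidence, and would win if you could already recover about a microgram of DNA per gradient and had experienced help. Otherwise, one failed run could finish your fellowship. Metagenomics with transcriptomes is better for proposing a pathway, but scarce RNA and uncertain genes make it risky here. Freeze spare biomass for that later.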